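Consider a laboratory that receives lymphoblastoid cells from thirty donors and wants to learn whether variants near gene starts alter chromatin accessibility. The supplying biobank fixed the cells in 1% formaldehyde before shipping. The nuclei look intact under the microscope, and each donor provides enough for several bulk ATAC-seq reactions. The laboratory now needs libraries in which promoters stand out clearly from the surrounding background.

Tagment these nuclei at 55 °C for 30 minutes, before reversing the crosslinks. The customary 37 °C gives better transcription start site enrichment in native chromatin, but formaldehyde inverts the ranking, and the hotter reaction wins by around 1.5-fold. Promoters benefit, and CTCF sites possibly do too. The price is a larger mitochondrial share and a small loss of enhancer coverage, so 37 °C remains reasonable when enhancers or cost come first. As this behaviour may vary between cell lines, confirm it by measuring enrichment in aliquots tagmented at each temperature.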